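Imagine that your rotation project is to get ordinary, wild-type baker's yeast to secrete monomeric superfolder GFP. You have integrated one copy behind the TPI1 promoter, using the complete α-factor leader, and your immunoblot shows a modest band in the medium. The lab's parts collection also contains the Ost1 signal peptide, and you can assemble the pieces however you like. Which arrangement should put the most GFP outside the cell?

Choose Ost1 joined straight to GFP, with its cleavage site preserved. Keeping the pro region sounds clever because it accelerates departure from the endoplasmic reticulum. Its main contribution, though, was helping GFP get in after translation, and Ost1 delivers GFP during translation. Keep both, and Vps10 sends more product to the vacuole, cutting yield perhaps threefold, although that figure is inferred. In Pichia, the hybrid does well. Labs disagree, and even another fluorescent protein may reverse the order, so check amount and processing yourself with Ost1, the hybrid and the complete leader.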